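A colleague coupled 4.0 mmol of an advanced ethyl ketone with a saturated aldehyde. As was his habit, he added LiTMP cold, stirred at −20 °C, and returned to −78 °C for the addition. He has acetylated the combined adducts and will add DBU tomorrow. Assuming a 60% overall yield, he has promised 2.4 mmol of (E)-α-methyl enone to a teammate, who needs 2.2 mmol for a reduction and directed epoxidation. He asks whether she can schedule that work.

She should wait, because his estimate counts all the enone as E. A complex ethyl ketone enolized with LiTMP above −30 °C can give about three parts E to one part Z after elimination. Returning to −78 °C or adding surplus DBU cannot be trusted to correct this. His planning figure should be 4.0 × 0.60 × 0.75 = 1.8 mmol before separation losses, which falls short. Handing over the mixture would not help, since the Z alkene would lead to different epoxide diastereomers.

That ratio is known for only a narrow range of ketones, so he should eliminate a small sample now and integrate the crude β-vinyl resonances. The E resonance is normally the downfield one, around δ 6.6, and an α-methyl to γ-proton NOE will verify it. He can then replace 0.75 with his measured fraction.

If the shortfall is real, he should separate the isomers and make more. This time he should enolize for 30 minutes at −78 °C and 20 minutes at only −50 °C, measured internally, before recooling for the aldehyde.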